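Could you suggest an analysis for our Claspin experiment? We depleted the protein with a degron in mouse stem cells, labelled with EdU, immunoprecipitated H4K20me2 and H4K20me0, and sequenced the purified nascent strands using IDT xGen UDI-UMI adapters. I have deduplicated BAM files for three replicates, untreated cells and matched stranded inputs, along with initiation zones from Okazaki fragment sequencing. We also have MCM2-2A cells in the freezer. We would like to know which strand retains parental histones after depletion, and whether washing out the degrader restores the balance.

Your adapters affect the most important decision, which is the sign of the score. In SCAR-seq, xGen UDI-UMI libraries are reported to read the complement of the captured strand. The standard (F − R)/(F + R) would therefore make a lagging preference look like a leading one. I would proceed in this order.

1. Split fragments by read 1 alignment into forward (F) and reverse (R). Inspect the pipeline for an existing strand swap, so that you correct only once.
2. Compute counts per million for each strand in 1 kb windows, then smooth over 30 windows on either side. Treat these settings and the cutoff below as starting values.
3. Subtract the corresponding stranded input, replacing negative values with zero.
4. Remove windows in which both strands are under 0.3 counts per million.
5. Calculate **(R − F)/(R + F)**, so that positive means enrichment on the nascent forward strand.
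6. Average around your initiation zones. Negative on the left with positive on the right means leading bias, and the converse means lagging bias.
7. Thaw the MCM2-2A cells and take H4K20me2 through the same adapters and analysis before naming a strand. Expect a strong leading bias. A mirror image means the orientation is wrong for every sample.

Please make time for that last step. The inversion is supported by a methods note quoting the manufacturer, with neither a side-by-side test nor an explanation. Your current samples cannot settle it, because matching replicates, symmetric untreated cells and opposing old and new marks look equally reassuring under either sign. Repeat the control whenever you alter the protocol.

For the washout, remember that partition compares the two strands only with each other. A flatter profile could mean that recycling has recovered or that the favoured strand has lost histones too. To tell which, measure H4K20me2 on nascent chromatin by spike-in-normalised ChOR-seq.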